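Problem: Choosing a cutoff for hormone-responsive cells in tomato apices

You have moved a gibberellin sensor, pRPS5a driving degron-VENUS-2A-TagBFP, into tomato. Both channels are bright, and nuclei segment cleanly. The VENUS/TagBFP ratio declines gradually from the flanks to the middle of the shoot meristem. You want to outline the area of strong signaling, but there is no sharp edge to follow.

The usual fix is a single ratio threshold, but that assumes a flat baseline. In Arabidopsis inflorescence meristems, this cassette reads low centrally without any degron, inflating apparent stem-cell signaling. Tomato may differ, so measure its baseline.

Image a matched nondegradable line identically. Normalize each control apex to its peripheral median, then average matching positions across plants. Divide sensor ratios by this map before drawing outlines. This correction is unvalidated and assumes equal proportional bias, so show both maps. Include the center only if the sensor dips convincingly further than the control.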